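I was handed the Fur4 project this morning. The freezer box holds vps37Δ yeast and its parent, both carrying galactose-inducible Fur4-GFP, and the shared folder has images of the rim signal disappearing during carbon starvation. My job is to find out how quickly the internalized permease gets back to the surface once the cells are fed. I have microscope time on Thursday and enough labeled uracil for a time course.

I need to exclude newly made permease. My reflex is cycloheximide, but that would keep Fur4 inside even in vps37Δ, and I would wrongly conclude that nothing recycles. The promoter must do that job instead.

I'll induce for 90 minutes, repress with glucose for 20, and remove carbon for about 60. Then I'll refeed with glucose alone, imaging and assaying at 3, 10, 30 and 60 minutes. Recovery is 100 × uptake / pre-starvation uptake. A parallel flask gets glucose plus 0.1 mg/ml cycloheximide, purely to show me what blocked recycling looks like.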